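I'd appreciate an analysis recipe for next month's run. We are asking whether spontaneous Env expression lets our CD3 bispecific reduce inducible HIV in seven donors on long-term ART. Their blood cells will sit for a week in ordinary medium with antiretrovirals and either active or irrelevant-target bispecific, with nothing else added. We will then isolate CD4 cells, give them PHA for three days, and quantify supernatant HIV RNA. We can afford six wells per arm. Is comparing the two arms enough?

Comparing active with control bispecific is the usual approach, and its weakness appears when both arms are pretreated with a PKC agonist. The agonist can lower the later response on its own in some donors, so a useful molecule may seem to add nothing. Those designs need vehicle and agonist-only arms for each donor. Your first week includes no latency-reversing stimulus, and PHA arrives only at the readout. That problem therefore does not apply, and your two arms answer your question.

1. Divide each donor's cells into six active and six control wells. Use the same bispecific concentration in both arms so that the control accounts for target-independent CD3 engagement. Maintain antiretrovirals through both stages to prevent new infection.
2. At the end of the week, isolate and count CD4 cells, keeping the replicates separate. Put equal viable numbers into PHA so that differences in recovery do not masquerade as drug effects.
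3. Collect supernatants after three days and assay each donor's two arms in the same run. Make sure that control RNA is high enough above the quantification limit for a reduction to register, and note any donor for whom it is not.
4. Take each arm's median and calculate 100 × (1 − active/control) for each donor. Compare the two sets of wells with a rank-sum test.
5. Present all seven donors alongside a summary of their log ratios. You have no reason to sort them by agonist effect or to recruit extra donors to allow for one.

If the arms are alike and control signal is adequate, conclude that the bispecific produced no detectable reduction without latency reversal. Remember that cells whose proviruses stay silent until PHA is added offer no Env target during treatment. If RNA falls, report reduced inducible RNA, and seek independent evidence before claiming that infected cells were killed.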